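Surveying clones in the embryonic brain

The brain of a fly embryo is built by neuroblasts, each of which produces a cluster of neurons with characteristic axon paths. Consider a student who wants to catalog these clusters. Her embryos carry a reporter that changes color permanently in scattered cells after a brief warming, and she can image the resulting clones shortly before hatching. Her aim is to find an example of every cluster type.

Time the heat shock to when the neuroblasts delaminate. In the nerve cord, Flybow appears to recombine in delaminated neuroblasts rather than in neuroectoderm, often after one division. A single early shock therefore underrepresents late lineages and frequently omits first-born neurons. The remedy there is to shock one cohort at stages 5–8 and another at stage 11, drawing early lineages from the former.

The brain may behave differently, so begin by comparing the cluster types obtained from early and late cohorts. Check clones against DiI-labeled lineages before calling any of them complete.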